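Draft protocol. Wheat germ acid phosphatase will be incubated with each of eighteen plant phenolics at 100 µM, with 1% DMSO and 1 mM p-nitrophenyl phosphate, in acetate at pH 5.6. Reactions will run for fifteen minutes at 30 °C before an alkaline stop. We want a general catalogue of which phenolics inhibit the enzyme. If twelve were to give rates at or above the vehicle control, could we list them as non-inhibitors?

Comments. The catalogue would make an unrestricted claim, while the measurements cover one setting that favours a strong signal. Enzymes can respond differently to the same molecule when their surroundings change, so a negative belongs to the setting in which it was obtained.

Here the twelve would have failed only in acid, and the list could therefore undercount inhibitors. Among bacterial acid phosphatases, a ligand can speed the reaction at the acidic optimum yet slow it at pH 8. That reversal is unexplained and thinly documented. For a plant enzyme it is only a suspicion, which a second pH would check. I would amend the draft as follows.

1. Prepare 50 mM acetate at pH 5.6 and Tris at pH 8, with matching salt and DMSO.
2. Establish a linear time course in each, adding time or enzyme where activity is low. If no rate is measurable at pH 8, record that condition as untested.
3. Assay all eighteen phenolics in both buffers, each with its own enzyme-free blank.
4. Stop 60 µL in 100 µL of 3 M NaOH, read at 405 nm, and compare with vehicle at the same pH.
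5. List a compound as negative only if it inhibits in neither buffer, and print both pH values beside the entry.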